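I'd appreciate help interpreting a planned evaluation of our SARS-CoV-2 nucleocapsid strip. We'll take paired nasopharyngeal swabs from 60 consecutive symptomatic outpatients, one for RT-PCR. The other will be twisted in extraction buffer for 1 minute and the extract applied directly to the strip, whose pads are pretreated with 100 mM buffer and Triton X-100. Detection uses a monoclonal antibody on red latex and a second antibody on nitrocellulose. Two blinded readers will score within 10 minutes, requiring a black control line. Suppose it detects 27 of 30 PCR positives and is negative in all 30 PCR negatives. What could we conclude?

Let's ask what differs between our two measurements besides the test. First, they use separate swabs, which may collect unequal amounts of virus. That could explain a miss or two, especially if the strip always gets the second swab, so we should alternate the order. It wouldn't plausibly manufacture agreement in 57 of 60 patients.

Second, PCR amplifies RNA, whereas our strip detects protein directly. The difference matters most at low viral loads, so our sensitivity depends on who attends. Consecutive enrolment protects us against selecting strong positives, and the three misses' Ct values will show whether low load is the likely explanation. We are also testing real extracts, so any effects of mucus, buffer or Triton are already included in the result.

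We could therefore conclude that the strip performs promisingly in symptomatic outpatients. Against PCR, sensitivity is 90% (95% interval roughly 74–97%) and specificity is 100% (roughly 89–100%). A positive strongly supports infection in this setting, while a negative doesn't exclude it, since 3 of our 33 strip negatives were PCR positive. We would need a larger evaluation to tighten those figures, and separate evidence for asymptomatic screening or other swab types.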